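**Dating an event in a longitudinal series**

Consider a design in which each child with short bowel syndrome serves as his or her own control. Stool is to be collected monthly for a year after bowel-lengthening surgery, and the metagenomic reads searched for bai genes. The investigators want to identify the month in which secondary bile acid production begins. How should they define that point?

Repeated sampling does not rescue a marker that is positive without production. In these children, baiA, baiB, baiCD, baiF and baiH are found even in stools nearly free of secondary bile acids. Their first appearance, singly or together, could therefore date onset far too early.

Draw a separate timeline for each gene, and measure bile acids at selected visits, including visits without production. If the five persist throughout, try the appearance of baiE as the event. Accompanying baiG or baiI adds confidence, although production can occur without them.

Missed carriers could make onset look late. Use an 80% identity threshold only with references spanning Clostridium scindens, Dorea sp. AM58-8, Eubacterium sp. c-25 and Oscillospiraceae CAG:103 and UBA11811. Merely easing the threshold risks counting baiE-like genes outside complete operons. For negative months, recheck the five genes' reads against a broad protein database containing these references; a few close carrier matches suggest inadequate depth.

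After confirming that baiE follows the measured bile acids, date onset from each child's first baiE-positive visit.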